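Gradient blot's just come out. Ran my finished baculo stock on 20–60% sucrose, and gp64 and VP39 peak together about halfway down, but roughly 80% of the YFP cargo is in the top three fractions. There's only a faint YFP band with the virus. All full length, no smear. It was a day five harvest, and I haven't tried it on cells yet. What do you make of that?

The virus bands normally, but most of your YFP isn't attached to it. gp64 and VP39 peaking together is what you'd expect of enveloped virions, while cargo at the top is behaving as soluble protein. Most likely it was never packaged: by day five many cells have lysed and released their excess YFP, which can carry through into the stock. The faint band with the virus may be real loading, and could be enough.

The second possibility is that cargo escaped. Did you filter the stock after concentrating it? If so, I'd suspect that first, as it can sharply reduce protein delivery while barely changing titre, possibly by shearing the envelope. To check, filter half of an unfiltered concentrate and compare YFP delivery at 4 to 8 hours, using equal, non-saturating transducing units per cell. Cargo can also escape during pelleting, resuspension or freezing, from virions or from vesicles that came down with them. Escape becomes likelier if this stock has already been through a cushion and wash, which should remove most free protein. Third, if the YFP is meant to be tethered or recruited, the association may be weak. Full-length bands argue against proteolytic release.

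I'd pool the virus peak, dilute it at least fourfold in PBS, pellet at about 80,000 × g for 75 minutes and blot equivalent amounts of pellet and supernatant. If YFP stays with VP39, you have stable loading plus free protein to remove, though earlier loss remains possible. If it separates again, suspect leakage or weak binding. To check that it's inside, compare untreated particles with proteinase K, with and without 1% Triton. Folded YFP resists proteases, so protection only counts if the full-length band disappears with detergent.

For the next prep, harvest at 48 to 72 hours with viability above about 80%, filter the dilute, clarified supernatant through 0.45 µm PVDF, pellet through 25% sucrose and let it resuspend overnight in the cold. Work aseptically and don't filter again. Add a gradient or size exclusion step if free YFP persists. Judge progress by the YFP to VP39 ratio in the peak and by delivery to cells. If the ratio stays low, try an earlier promoter or stronger targeting, such as a VP39 fusion alongside wild-type VP39, provided the cargo can stay capsid-bound.

It's still worth trying this batch on cells. Use the buffer-exchanged peak, with the top fractions as a control at matched YFP, since uptake of free protein from the whole stock could pass for delivery.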